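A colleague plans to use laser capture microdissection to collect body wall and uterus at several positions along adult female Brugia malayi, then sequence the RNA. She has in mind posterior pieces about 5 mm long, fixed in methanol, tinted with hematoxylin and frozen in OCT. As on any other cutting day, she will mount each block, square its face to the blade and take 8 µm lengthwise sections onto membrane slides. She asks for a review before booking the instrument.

The fixation and thickness are fine, but I would change the mounting. Squaring the block assumes that the worm lies parallel to its face. Such blocks can yield usable material, yet intact lengthwise sections can be hard to get, probably because a slight tilt takes so thin a worm out of the cutting plane. Collecting by laser does not change this, since the sections are cut first.

Re-embedding these fixed pieces onto flattened OCT makes it easier to get several intact sections. That judgment comes from hands-on practice, without a tally of yields. The RNA integrity number stays about the same, so the extra handling is no reason to hold back.

For the transfer itself, a sensible though untested approach is to freeze OCT on the chuck, shave it flat, and leave the head angle and chuck rotation alone. She would then trim the old OCT from the piece, lay it down, cover it and freeze it.

She should re-embed every piece before cutting at 8 µm, and book laser time for fewer than 20 sections per piece.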